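Laboratory stocks carry more than the traits for which we chose them, and what those extras do is easily credited to our experiment.

Mammalian cells given chemotherapy usually break their ribosomal RNA into a smear. A stock harboring Mycoplasma can instead yield sharp bands, suggesting precise cutting by the cell. How infection does this is unknown, and untreated controls can look perfectly intact.

The bacterium Bacillus subtilis WB800N has remnants of a cloning vector in its chromosome. An incoming plasmid with matching sequence can recombine there, producing resistant colonies that are counted as successes although they contain no free plasmid. Both stocks change the response to a treatment.

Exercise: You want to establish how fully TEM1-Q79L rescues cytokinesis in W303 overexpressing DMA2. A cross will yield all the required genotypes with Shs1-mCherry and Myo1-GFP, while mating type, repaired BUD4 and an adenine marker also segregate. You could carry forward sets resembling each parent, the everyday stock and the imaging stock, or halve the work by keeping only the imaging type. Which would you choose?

Solution: Keeping one type makes its contribution inseparable from the suppressor's. The suppressor corresponds to the drug or plasmid, and the BUD4 allele to the resident factor that alters the response. W303 ordinarily truncates Bud4, and the imaging repair stabilizes split septin rings.

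The direction of the error must be learned, since its mechanism is unknown. Hyperactive Tem1 restores septin clearance and proliferation with both alleles, but division by flow cytometry only with the truncation. The smaller design therefore understates suppression.

Keep both sets, matched apart from BUD4. Unlike an infection, neither allele is something to eliminate. Each set needs control, defect, suppressor and combined strains. Spot all eight, and for cytometry induce 30 minutes before G1 release and sample into the second cycle. Film the repaired set and at least the truncated defect and suppressed strains, counting septin loss even without splitting. Present clearance, constriction, division and growth in four columns for each allele.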